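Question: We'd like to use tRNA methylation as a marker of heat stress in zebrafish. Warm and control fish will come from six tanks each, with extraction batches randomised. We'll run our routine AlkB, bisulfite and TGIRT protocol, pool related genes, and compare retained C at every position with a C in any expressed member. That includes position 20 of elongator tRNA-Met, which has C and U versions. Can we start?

Best answer: Tank and batch effects would normally come first, but your replication and randomisation cover them.

The weak spot is comparing totals from a mixture whose makeup may change. If one component gives a false positive, a change in its abundance looks like a change in the property being measured.

The U version is that component here. Its position 20 can bear an AlkB-resistant modification, probably acp3U, that TGIRT often copies as though it were C. If warming favours those transcripts, or increases their modification, you could announce heat-induced m5C without any cytosine being methylated. Adjusting for the smaller share of C transcripts would exaggerate the rise.

Start once you've added untreated and AlkB-only aliquots for both temperatures. Use sequence differences away from position 20 to tell the versions apart. In each AlkB-only library, multiply the U version's share by its rate of reading as C, which gives the retention expected without methylation. Accept the site as an m5C marker only if bisulfite retention clearly exceeds this, or remains in reads independently traced to the C version. Failing that, drop it from the panel.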